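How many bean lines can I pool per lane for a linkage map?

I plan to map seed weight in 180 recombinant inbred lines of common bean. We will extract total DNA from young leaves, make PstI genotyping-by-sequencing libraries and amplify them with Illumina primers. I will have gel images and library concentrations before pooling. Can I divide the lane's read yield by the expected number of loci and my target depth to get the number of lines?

That calculation needs one more term:

Lines per lane = (reads per lane × usable fraction) / (loci × target depth).

Get the libraries right before choosing that fraction. In common bean PstI libraries, the mitochondrial DNA in a total leaf extract can give a dominant PCR product near 90 bp. A concentration reading counts it along with the fragments you want, so an apparently good yield may contain little material for your map.

The product looks like dimer, but adjusting adapters leaves its template in the tube. The primers probably anneal partially to mitochondrial DNA, although a short mitochondrial fragment carrying adapters has not been excluded.

Make a few libraries before extracting the whole population, and view them without size selection beside a no-template PCR. If there is no dominant short band, keep your protocol. An equally strong band in the blank calls for primer dimer or contamination troubleshooting. For a band near 90 bp that depends on bean DNA, do the following.

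1. Resuspend ground leaf in 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol to release organelle DNA. Spin for 10 minutes at 200 g, discard the supernatant and extract the pellet.
2. Use primers long enough to anneal at 72°C. Run 95°C for 2 minutes, then 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds, then 72°C for 5 minutes.
3. Look for the band again, pool, and recover 200 to 500 bp fragments from 2.5% agarose as a safeguard.

The first two steps suppress the product when used together. How much each contributes is unsettled, so do both. Then estimate the usable fraction and locus count from a small sequencing run, and set your pool size with a margin for uneven coverage.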